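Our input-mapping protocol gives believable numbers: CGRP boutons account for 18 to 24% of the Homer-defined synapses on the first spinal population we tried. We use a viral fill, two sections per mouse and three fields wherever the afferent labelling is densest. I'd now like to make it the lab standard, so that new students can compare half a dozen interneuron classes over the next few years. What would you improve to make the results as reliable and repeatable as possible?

The main thing I would change is how you choose fields. Imaging where CGRP is densest probably inflates its share, and by different amounts for classes whose dendrites occupy different laminae. Select cells by systematic random sampling with the CGRP channel hidden, then sample across their dendritic trees, recording lamina and distance from the soma. Rerun your first population this way to see how much the 18 to 24% moves.

Next, check in each class that spines consistently show clear Homer puncta. On GRPR neurons, many excitatory synapses stain weakly despite bright neighbours, and missing them could shift the CGRP share either way. For such classes, count synapses with Cre-dependent viral PSD95-tagRFP alongside the fill. Overexpression can alter synapses, so compare spine density with fill-only controls, and run both markers in a class where Homer works.

As a starting design, use five or six mice per class, including both sexes, with four to six sections from fixed segments and five to ten cells per mouse. Treat the mouse as the replicate, and refine those numbers from your pilot variance. Keep fills sparse enough to follow individual dendrites.

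Also measure the CGRP share of Homer puncta in the surrounding neuropil. That distinguishes a class that favours these afferents from one that merely sits among them.

Write down what counts as a synapse, with accepted and rejected examples. CGRP can fill boutons unevenly, so validate the rule on a subset with Bassoon. Standardise fixation, imaging depth and voxel size, record antibody lots, and archive raw stacks with versioned scripts.

Finally, avoid giving each student one class, which confounds cell type with observer and year. Mix classes across batches, include reference tissue in each, and have newcomers score a common blinded set before starting.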